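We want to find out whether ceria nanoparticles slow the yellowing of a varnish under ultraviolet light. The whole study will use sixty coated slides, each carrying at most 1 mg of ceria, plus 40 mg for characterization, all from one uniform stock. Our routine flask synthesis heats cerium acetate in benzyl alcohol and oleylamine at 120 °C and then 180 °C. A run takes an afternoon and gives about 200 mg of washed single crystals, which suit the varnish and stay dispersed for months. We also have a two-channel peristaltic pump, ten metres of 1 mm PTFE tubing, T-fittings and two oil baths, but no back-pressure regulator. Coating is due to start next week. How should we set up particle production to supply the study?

First work out how much ceria the study consumes. Sixty slides at no more than 1 mg each need 60 mg, and characterization brings the total to 100 mg. One routine run gives about 200 mg, so a single afternoon supplies twice the requirement.

Is that margin enough? Some material will stay in pipettes and mixing vessels, and some varnish will be wasted during coating. However, the quoted yield is already after washing, and you could lose half of it and still coat every slide at the maximum loading. Careful handling should fit within that allowance.

Next comes uniformity. Variation between flask runs would matter if different slides received different batches, but here they can all draw on one. Ageing is also an unlikely problem, since the particles stay dispersed for months and coating starts next week. Their compatibility with the varnish is already known.

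The pump and tubing make continuous flow tempting, so consider what it would buy. Ten metres of tubing with a 1 mm bore holds about 8 mL, and the two baths could provide the two temperature stages. Both solvents boil above 180 °C, so the missing regulator does not rule it out, although water from the precursor or the reaction could form bubbles and disturb residence times. Undissolved acetate or deposits could also obstruct the line.

Those difficulties might be manageable, but different heating and mixing could change the particles, and you would have to establish their suitability again. You would spend your remaining week developing a way to make more material when you already make enough.

Run the routine flask synthesis once this week, unchanged, and disperse the whole washed product as one stock for both characterization and coating. Confirm the actual ceria content on a small aliquot before you begin, since bound oleylamine contributes to the dry weight, and mix the stock before each withdrawal so that the doses stay comparable. I am very confident that this one batch will supply the whole study on schedule.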